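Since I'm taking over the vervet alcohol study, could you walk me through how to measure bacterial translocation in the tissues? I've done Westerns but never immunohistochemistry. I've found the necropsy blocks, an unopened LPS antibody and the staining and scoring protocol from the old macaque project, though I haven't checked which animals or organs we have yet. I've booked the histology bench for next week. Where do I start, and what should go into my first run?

Start by matching the blocks to animals, treatments and fixation records. You want colon for local LPS, and mesenteric node, liver and a distant node (such as axillary) to show spread. Check that the antibody matches the macaque protocol. The staining should transfer well because the target is bacterial, but don't borrow its cutoffs for damage. Healthy vervet colon can hold as much LPS as some SIV-infected rhesus despite intact epithelium. This may vary by colony, so set your baseline from alcohol-free controls.

Make next week a pilot:

1. Request 4 to 5 µm sections on charged slides now, from one alcohol and one control animal.
2. Include colon at the protocol's antibody concentration, half and double, plus no-primary and isotype controls. Add a known positive macaque section if available.
3. Dewax, rehydrate and retrieve as written, typically in citrate pH 6 for 20 minutes near 95°C. Never let sections dry afterwards.
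4. Block peroxidase and nonspecific binding, then apply primary, HRP polymer, DAB and haematoxylin. Time the DAB identically throughout, and use fresh buffers, since contaminating bacteria can stain.
5. Choose the dilution giving clear luminal bacteria with clean no-primary and isotype slides, even if the control animal stains. If everything is blank, check retrieval and detection. If everything is brown, dilute further and check blocking.

For the study, balance groups across runs and score percentage positive lamina propria blind, excluding the lumen. Barrier failure should show as a rise above controls, with epithelial breaks on claudin-3 staining and LPS in distant nodes. Pilot liver separately, because its pigment can resemble DAB. Ask a histologist to review your first slides, as location is your main specificity check without a band size.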